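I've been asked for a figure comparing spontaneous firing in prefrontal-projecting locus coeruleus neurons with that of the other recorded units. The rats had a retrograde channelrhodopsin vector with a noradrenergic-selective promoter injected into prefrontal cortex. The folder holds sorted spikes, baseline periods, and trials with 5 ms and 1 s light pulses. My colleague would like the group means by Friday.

Those means depend on my grouping. Requiring short-pulse locking could push a third to a half of light-excited cells into the comparison group merely for having small photocurrents. Slow responses are probably direct here, since noradrenergic cells seem to inhibit their neighbours.

So I'll tag every unit whose firing consistently rises during the 1 s pulses over the previous second (paired permutation, p < 0.01), provided its waveform holds. Evidence is thin and varies between labs, so I'll check the histology for selective expression and ask about collision tests before plotting.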